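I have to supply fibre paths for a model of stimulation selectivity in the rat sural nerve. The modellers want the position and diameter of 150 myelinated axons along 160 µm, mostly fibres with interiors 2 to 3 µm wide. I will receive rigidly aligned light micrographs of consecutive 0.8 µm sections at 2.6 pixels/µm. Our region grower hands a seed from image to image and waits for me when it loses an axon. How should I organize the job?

Most people would start by dropping alternate images, since the model hardly needs a coordinate every 0.8 µm. But that would give me more to fix. With axons this thin, the failure rate per image more than doubles when the gap doubles, leaving about a third more interruptions overall. Keeping one image in three would add nearly half. The micrographs are coming to me ready made, so I have no microscope time to save either.

First I'll confirm the sizes on one section, taking each area inside the myelin and computing d = 2√(area/π). I expect most to fall below about 4 µm, the group that causes most interruptions.

Next comes the budget. The full stack has 160/0.8 = 200 steps. At around one stop per axon in twenty images, that makes ten per axon, or some 1,500 altogether.

The model also needs each path to belong to a single fibre, and the tool can go wrong without stopping. I'll trace all the sections, then check for hops to neighbours or into pale spaces between sheaths before handing anything over.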